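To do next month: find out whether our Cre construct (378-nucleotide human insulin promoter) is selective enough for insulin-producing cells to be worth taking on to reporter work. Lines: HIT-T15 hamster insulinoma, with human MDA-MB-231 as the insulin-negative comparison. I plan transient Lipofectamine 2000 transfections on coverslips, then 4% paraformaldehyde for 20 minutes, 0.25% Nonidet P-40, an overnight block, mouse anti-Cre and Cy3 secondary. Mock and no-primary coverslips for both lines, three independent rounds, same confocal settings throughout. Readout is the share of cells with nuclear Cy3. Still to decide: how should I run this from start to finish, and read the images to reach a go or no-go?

Let's start with delivery, because the positive share is the transfected share multiplied by the share expressing detectable Cre. We might roughly expect 10–30% transfection in HIT-T15 and 20–50% in MDA-MB-231. Among 500 cells, that gives at least 50 recipients in either line. Faking tenfold selectivity would need about tenfold worse delivery to MDA-MB-231, which is unlikely, and a little constitutive GFP plasmid lets us check.

Next we compare thresholds. Staining probably needs thousands of Cre molecules per nucleus, whereas recombination uses four at a time and is permanent. Weak leakage could therefore stain negative yet trip a reporter. That limits our claim, but we are only deciding whether to try that more sensitive test.

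We seed for about 60–70% confluence and transfect roughly 0.5 µg DNA with 1–1.5 µl lipid per 24-well coverslip, adding constitutive Cre wells as staining controls. We fix at 48 hours, when a day or so per division has only modestly diluted the plasmid. Our fixation, detergent and block suit a nuclear protein. We add DAPI, set unsaturated confocal settings, and take each line's threshold from its mock, checking the no-primary slips. Then we score about 500 nuclei in random fields, both overall and among GFP-positive cells.

We call go if all three rounds show clear nuclear Cre in HIT-T15, with MDA-MB-231 near mock or at least tenfold lower despite working controls. That is the likelier outcome. Comparable staining in both lines, or none in successfully transfected HIT-T15, is a no-go.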